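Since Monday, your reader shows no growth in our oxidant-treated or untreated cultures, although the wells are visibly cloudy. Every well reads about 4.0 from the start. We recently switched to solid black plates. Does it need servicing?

Almost certainly not. Solid black plates block the light that has to pass through the well for an absorbance measurement, so the reader reports its maximum, about 4.0, whatever is growing. Switch back to clear, flat-bottomed plates, or use black-walled plates with clear bottoms if you also need fluorescence.

You can confirm this in five minutes:

1. Read an empty black plate at your usual wavelength. It should give about 4.0 even without cells.
2. Read a clear plate containing 200 µL of medium per well. Expect roughly 0.04 to 0.1 at 600 nm, depending on the medium.
3. Transfer some cloudy culture into that clear plate. It should read well above the blank and fall when diluted.

If the clear plate also reads 4.0, check the wavelength and plate definition, and look for an opaque lid, seal or adapter in the light path. Ask for a service only if it still reads at maximum, or fails its self-test, with those ruled out.

Unfortunately, the curves recorded since Monday can't be rescued by subtracting a blank, so those runs need repeating. If you still have the cultures, mix them and move them to a clear plate for an endpoint reading, diluting any above about OD 1. Bear in mind that oxidant-treated cultures may have caught up by now, hiding an earlier lag.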